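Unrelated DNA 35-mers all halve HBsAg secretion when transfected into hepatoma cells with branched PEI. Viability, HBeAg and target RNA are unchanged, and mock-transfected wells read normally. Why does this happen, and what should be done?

This is most likely a sequence-independent effect of the oligo/PEI complex. Branched PEI with DNA of around 30 to 40 bases, even unmodified, can lower secreted HBsAg although neither does so alone, which explains your normal mock wells. The mechanism is uncertain, but may involve particle assembly or release. HBsAg leaves mainly as lipid-containing subviral particles, whereas HBeAg is secreted as a soluble protein, so one can fall while the other, the RNA and viability stay normal.

If yours are phosphorothioates, the other candidate is that they act as nucleic acid polymers, which block HBsAg release at this length without needing PEI. Assay interference is less likely, but quick to check by spiking complexes into untreated conditioned medium.

To separate the first two, deliver a non-targeting 35-mer with PEI and with a lipid reagent, using three or four doses and confirming uptake with a fluorescent oligo. Inhibition only with PEI points to the complex, while inhibition with both points to a polymer effect. Empty plasmid is no substitute for this control, because plasmid/PEI complexes lack the effect. If yours are phosphorothioates, include an unmodified version, bearing in mind that it also degrades faster.

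Change the medium after four to six hours, then measure HBsAg in both medium and lysate at 48 to 72 hours. Accumulation inside cells supports a release block, but its absence doesn't exclude one, since retained HBsAg can be degraded.

If you want antisense activity, change reagent if PEI is implicated, since lowering the dose may not remove the effect. Move to 16 to 20 base gapmers, though 20-mers can still suppress with PEI, and work at a dose where controls leave HBsAg alone. Select on target RNA, require two independent sequences to agree, and compare against a non-targeting complex matched for length, chemistry, dose and PEI ratio instead of mock. If there is no clean dose window, use siRNA with its own matched control. The present 50% drop should not be counted as antisense knockdown.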